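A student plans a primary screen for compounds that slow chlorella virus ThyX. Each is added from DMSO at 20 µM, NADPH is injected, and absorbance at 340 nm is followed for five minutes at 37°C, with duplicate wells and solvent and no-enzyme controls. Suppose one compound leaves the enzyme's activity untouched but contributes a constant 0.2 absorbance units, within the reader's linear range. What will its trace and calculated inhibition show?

I begin with what produces the signal. NADPH absorbs at 340 nm and NADP+ essentially does not, so enzyme activity appears as a falling trace. Absorbances add, which means this compound's well will read the usual NADPH signal plus 0.2 at every time point. When I take the slope, that constant disappears.

Could the extra absorbance compress the signal and make the reaction look slower? It would have to push the total into the range where stray light flattens the reader's response. The reading is stated to be within the linear range, so that doesn't apply. Likewise, a compound that bleached, precipitated or changed colour on reduction could alter the slope, but this one's contribution is constant.

The other thing I would consider is the calculation. If the student compared only final absorbances, the extra 0.2 would look like unconsumed NADPH. That could be a large error: if the solvent wells fell by 0.4, for example, it would suggest 50% inhibition. But the student is following each well for five minutes, so the natural measure is its rate of change. Even subtracting each well's final reading from its own first reading after injection would cancel the offset. Subtracting the no-enzyme slope causes no difficulty either, since a constant absorbance adds nothing to it.

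I therefore expect a trace with the same shape as the solvent control, running parallel to it and 0.2 absorbance units higher throughout. The background-corrected rates will be equal, so inhibition, calculated as 100 × (1 − compound rate/solvent rate), will be about 0%, within well-to-well scatter. The compound will correctly be scored as inactive.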